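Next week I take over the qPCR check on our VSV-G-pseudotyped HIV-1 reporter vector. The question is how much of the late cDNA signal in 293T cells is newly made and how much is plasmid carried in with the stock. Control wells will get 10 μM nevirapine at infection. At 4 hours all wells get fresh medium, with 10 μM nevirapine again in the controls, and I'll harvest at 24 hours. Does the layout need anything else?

The medium change at 4 hours makes me look twice. When this vector spends that long in 10 μM nevirapine in 293T cells, cDNA synthesis stays suppressed even after a switch to drug-free medium. If I were relying on that switch to start reverse transcription, I would need to measure recovery first.

But my control wells get nevirapine again and keep it until harvest. Their whole purpose is to remain blocked, and the other wells never see the drug. No culture is expected to restart, so I have no reason to compare washes or add recovery time points.

I can read the control in the ordinary way. I'll give both sets the same amount of vector, extract them together and normalize late-product copies to a cellular gene. The signal in the treated wells estimates the background from plasmid and any other DNA that the drug doesn't prevent. The excess in untreated wells estimates new reverse transcription.

I'll prepare the drug-containing replacement medium and run the layout as written.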